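What does a positive control prove? Sugar chemists detect terminal galactose by removing it with an enzyme. The bovine testis enzyme digests ordinary standards, yet leaves the galactose-on-galactose caps of zebrafish egg chains intact, so a sugar that is present gets scored as absent.

Similarly, a two-antibody assay calibrated on one protein variant can read a close relative far too low or too high, possibly because capture by the first antibody alters the site for the second. The mechanisms differ, but each control vouches only for the form tested.

**Worked case**

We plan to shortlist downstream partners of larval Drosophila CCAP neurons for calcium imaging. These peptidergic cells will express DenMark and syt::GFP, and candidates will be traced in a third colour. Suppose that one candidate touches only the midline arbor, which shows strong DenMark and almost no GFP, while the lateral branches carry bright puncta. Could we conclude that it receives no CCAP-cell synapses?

This would extend a control from one form of release site to all forms. The peptide-rich lateral branches are the ordinary standard, and clear-vesicle synapses are the untested variant. As with the capped sugar, the danger is a false negative, which could cost us a real partner.

The connection remains unresolved. Here syt::GFP probably marks chiefly dense-core peptide vesicles, and midline arbors make output synapses despite showing little of it. Keep the candidate, and compare nsyb::GFP with peptide staining in single-cell clones. Midline nsyb::GFP without peptide would suggest classical output. Establish whether the candidate receives that output by serial-section electron microscopy, with both cells labelled.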